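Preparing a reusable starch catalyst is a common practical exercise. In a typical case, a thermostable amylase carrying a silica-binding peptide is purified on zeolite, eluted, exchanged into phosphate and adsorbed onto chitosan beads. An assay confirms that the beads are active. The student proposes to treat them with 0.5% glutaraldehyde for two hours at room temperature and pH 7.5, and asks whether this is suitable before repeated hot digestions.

The dose depends on the final support. An enzyme left on bare zeolite can need about 10% glutaraldehyde in a short, cold treatment, because that surface lacks amines and retention depends on a protein network. Here, zeolite served only for purification. Chitosan is rich in amines and bonds to the enzyme through glutaraldehyde, so the conventional dose is appropriate. Mix 20 µL of 25% stock with 980 µL of phosphate, incubate the beads as proposed and wash thoroughly. Then assay the beads and reaction liquid during reuse in the normal way.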